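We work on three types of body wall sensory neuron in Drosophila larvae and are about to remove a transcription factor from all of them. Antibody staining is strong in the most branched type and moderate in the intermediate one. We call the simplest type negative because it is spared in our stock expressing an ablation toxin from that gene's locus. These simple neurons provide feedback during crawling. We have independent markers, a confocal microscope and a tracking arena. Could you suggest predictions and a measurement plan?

Measure the transcript in the simple neurons first, because every prediction depends on it. Being spared shows only that a cell escaped a lethal dose. Its locus could still be active enough to influence how its dendrites grow.

1. Identify each type in control larvae with your markers and perform fluorescent in situ hybridization. For every cell, subtract nearby background from mean intensity. Process knockout larvae alongside them to establish what nonspecific signal looks like. If a sensitive assay shows no expression, the predictions below do not apply to that type.

2. Rank the three types by signal, then list the traits with the same ranking, such as soma area, dendritic length and branch number. Predict that removal lowers those traits in each expressing type. Your simplest neurons can become simpler than any normal type. Expect a partial shift, and allow that other traits may stay put.

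3. Note each cell's segment and position, and compare like with like. Ask whether the places with the most expression in controls change most in mutants. If a neuron looks unusually sparse, check its markers and dendritic territory before discarding it as misidentified.

4. Measure how well larvae crawl. Track speed, stride duration and variation between strides. I would expect them to move, but less effectively, so merely scoring whether they cross the arena could hide the phenotype.

5. Count neurons of each type in both genotypes, so that you can separate altered cells from missing ones.

This forecast is borrowed from modest evidence on a single factor in mouse retina, and the sublethal dose explanation is an inference. Use a small pilot to test the direction and choose sample sizes. Because you are deleting in all three types, you would also need a driver confined to the simple neurons before blaming a crawling defect on gene loss in them.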